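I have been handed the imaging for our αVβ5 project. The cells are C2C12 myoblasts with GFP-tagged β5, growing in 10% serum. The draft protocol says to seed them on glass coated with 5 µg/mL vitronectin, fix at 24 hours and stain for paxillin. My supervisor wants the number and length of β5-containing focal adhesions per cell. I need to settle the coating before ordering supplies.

Is one day on vitronectin enough? It would not be if I needed large αVβ5 networks, which take around ten days on that surface. For those I would use fibrillar collagen I and identify them with integrin and stonin1.

My target, though, is focal adhesions, and vitronectin supplies those within a day. Paxillin marks them and is absent from networks, so the stain fits too. I will order vitronectin, fix at 24 hours as drafted, and count and measure the structures positive for both β5 and paxillin.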